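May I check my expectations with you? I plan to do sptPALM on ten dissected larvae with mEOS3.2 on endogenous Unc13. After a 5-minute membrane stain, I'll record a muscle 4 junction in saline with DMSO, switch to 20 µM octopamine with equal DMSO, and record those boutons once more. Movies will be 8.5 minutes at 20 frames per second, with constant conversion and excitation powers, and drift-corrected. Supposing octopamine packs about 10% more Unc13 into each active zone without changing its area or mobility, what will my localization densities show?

Let's follow one tagged Unc13. It starts green, is irreversibly converted to red, gives a few localizations and bleaches. It remains in the active zone, but we cannot count it again. Endogenous Unc13 is a limited pool, with little replacement over minutes, so our second movie samples what the first left behind.

How much loss matters? At constant conversion power, localizations scale with the remaining green molecules. Using just 9% in the first movie cancels a 10% gain. Over 10,200 frames, collecting enough tracks will probably consume more. As a rough illustration, using 30% gives a second-to-first ratio of 0.7 × 1.1, or 0.77. Newly recruited molecules barely help, since they mostly come from the same illuminated boutons. Ageing of the preparation is probably a smaller effect.

So we should expect localization density to fall after octopamine despite the real enrichment, with mobility about unchanged. The size of the fall needs measuring, and DMSO in the first movie doesn't control for it. We need separate larvae imaged twice in DMSO with identical timing, against which the octopamine ratio should be roughly 10% higher. That may be hard to resolve with ten larvae, so we should also compare Unc13 intensity in fixed, previously unilluminated treated and vehicle preparations.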